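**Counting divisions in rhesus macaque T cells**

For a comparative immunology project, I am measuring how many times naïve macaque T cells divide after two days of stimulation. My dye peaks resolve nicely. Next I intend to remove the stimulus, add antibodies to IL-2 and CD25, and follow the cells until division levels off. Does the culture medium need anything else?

Try including IL-2 itself, since cells given only blockers may die before you can measure the plateau. Human naïve cells under both antibodies survive better with about 30 U/mL, yet divide no further, even though that dose outstrips neutralization.

Transfer to macaques needs testing. Confirm that your antibodies block the rhesus proteins, then titrate around that dose against antibodies alone. Calculate C_i = N_i/2^i from live counts N_i in generation i. Choose a dose that raises late ΣC_i without changing Myc's decline or mean division, Σ(i × C_i)/ΣC_i, wherever both conditions remain measurable.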